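How much of a measurement belongs to the thing on its label? Standard antibody tests for ANGPTL3, a lipase inhibitor in blood, detect its active three-chain form together with apparently inactive single chains. Read as active inhibitor, the answer is too high.

Likewise, the solids that calcium precipitates from a mild seaweed extract get weighed as the polymer alginate, although they include other polysaccharides and may contain little alginate. Each method pools its target with something it cannot distinguish.

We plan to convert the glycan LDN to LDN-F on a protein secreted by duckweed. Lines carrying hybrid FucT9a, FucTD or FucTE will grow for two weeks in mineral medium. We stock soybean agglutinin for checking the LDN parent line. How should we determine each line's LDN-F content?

Lost lectin binding would be another pooled figure, covering absent GalNAc as well as GalNAc masked in LDN-F. It could favour a poor line. In Nicotiana benthamiana, all three enzymes suppress binding, but FucT9a yields limited LDN-F plus substantial fucosylated terminal GlcNAc, while the schistosome enzymes FucTD and FucTE yield mostly LDN-F. Duckweed may differ, so measure directly.

1. Blot for LDN-F, including the parent line.
2. Release glycans with PNGase A.
3. Record mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Confirm that the parent's antennae digest completely.
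4. Report LDN-F and fucosylated GlcNAc, 203 Da lighter, as separate shares of total glycan intensity after digestion.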